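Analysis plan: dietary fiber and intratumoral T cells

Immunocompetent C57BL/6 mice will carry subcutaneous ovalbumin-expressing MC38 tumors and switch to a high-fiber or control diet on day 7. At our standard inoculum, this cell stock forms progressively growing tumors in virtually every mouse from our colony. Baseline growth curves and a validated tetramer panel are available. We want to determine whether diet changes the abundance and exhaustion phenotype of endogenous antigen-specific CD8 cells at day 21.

A single anti-CD8 dose at implantation is useful when an early response to a strong antigen rejects grafts and shrinks the cohort. This stock already establishes reliably in the intended hosts, and the diets begin after implantation. Depletion would offer no gain in take and could alter the cells being measured, so standard inoculation will be used.

We will inject the usual cell number and randomize cages to diet on day 7, with several cages per arm and similar starting tumor volumes. A blinded observer will take caliper readings three times a week. Tumors will be collected on day 21 unless humane endpoints require earlier removal, and all animals will be accounted for.

The primary outcome will be tetramer-positive CD8 cells per gram of tumor. Secondary outcomes will be PD-1, CD39 and TIGIT expression, together with interferon gamma after peptide stimulation to assess function. Log-transformed counts will be compared in a mixed model with diet as a fixed effect and cage as a random effect. We will report the fold difference and its 95% confidence interval.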